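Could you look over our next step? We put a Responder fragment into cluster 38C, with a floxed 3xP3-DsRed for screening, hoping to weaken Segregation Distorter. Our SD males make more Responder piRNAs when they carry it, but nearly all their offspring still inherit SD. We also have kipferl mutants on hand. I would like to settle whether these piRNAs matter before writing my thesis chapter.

The customary reading would be that the piRNAs rose, drive persisted, and the hypothesis failed. However, abundance does not establish activity while 3xP3 remains in the cluster, because a strong promoter there can mask an insert's effect. This has narrow support, from a single construct, but is worth excluding before you write.

Start the Cre cross now. Collect chromosomes that have lost DsRed, segregate Cre away, and confirm by PCR that Responder is present and the marker absent.

Next, assay unmodified, red, and excised chromosomes against the same SD haplotype in a common background, using ten or more fathers each. Correct for viability using heterozygous females, and resequence testis small RNAs. Build your chapter around the excised line.

Meanwhile, try your kipferl mutants as a way to increase native Responder piRNAs. They may not do so in males, so sequence replicate testis samples from the mutant SD genotype before citing any weakened drive as agreement. Their effects on other repeats make them supplementary evidence.

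Suppression that emerges after excision, backed by validated mutants, would suggest DsRed's cassette was masking it. A continuing null with elevated piRNAs applies only to this dose and haplotype.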